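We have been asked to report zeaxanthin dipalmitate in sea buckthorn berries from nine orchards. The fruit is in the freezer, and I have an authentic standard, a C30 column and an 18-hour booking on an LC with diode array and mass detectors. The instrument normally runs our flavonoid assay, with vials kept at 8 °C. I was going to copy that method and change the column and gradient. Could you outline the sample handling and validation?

The most important edit is to raise the vial temperature to 20 °C. Cooling suits flavonoids, but this diester probably crystallizes in a cold tray, and half its signal can be gone well before your booking ends.

Extract at about 80 mg of fruit per mL in 2:1 ethanol:hexane. Include 0.1–0.2% butylated hydroxytoluene, which takes over the job of limiting oxidation. Partition with water and hexane, repeat the hexane extraction, and evaporate under nitrogen. Store the residues at −20 °C. Immediately before running, add 0.3 mL of methyl tert-butyl ether and then 0.6 mL of ethanol per 50 mg of fruit, and filter. The ether does not make chilling safe.

Validate stability before precision, since oily berries may behave differently from other fruit. From the moment of loading, measure your most concentrated extract hourly for 18 hours. A regression of area on time gives percent drift per hour as 100 × slope / intercept. If the diester falls while free zeaxanthin stays level, dilute and retest. Only then set repeatability limits, using your own results for each detector.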